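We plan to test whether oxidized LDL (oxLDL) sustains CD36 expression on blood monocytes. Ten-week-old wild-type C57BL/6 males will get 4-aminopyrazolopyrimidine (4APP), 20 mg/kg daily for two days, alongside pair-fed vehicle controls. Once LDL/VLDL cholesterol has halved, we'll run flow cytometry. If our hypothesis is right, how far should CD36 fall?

Reduced eating would be most people's concern, but pair-feeding covers that. Mine is that you measure a whole pool while asking about its chemically altered portion. That portion equals pool size times alteration per unit, so it follows the pool only if alteration holds steady.

Your pool is LDL, and its oxidation doesn't hold steady. On this regimen, oxidation per unit of LDL can nearly double as LDL halves. The cause is unknown and the evidence limited, but expect oxLDL near 100% of vehicle. CD36 may therefore not fall at all, even if you are right.

Cholesterol cannot confirm oxLDL depletion, so run a pilot. Collect plasma straight into EDTA and antioxidants, and assay equal volumes with E06, an antibody against oxidized phospholipids, and with anti-apoB, including native and oxidized LDL standards. Require a fall in oxLDL per mL beyond assay error and vehicle variation. If there is none, reduce oxidation too, using mice lacking the oxidase Nox2 and comparing drug with vehicle within each genotype.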